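Will your sample be the same at the end of a wait as at the beginning?

During a pull-down, which uses one protein to fish out its partners, a truncated bait can degrade over hours in cold lysate, possibly through the proteasome. Little partner is recovered, and the missing region is wrongly declared necessary for binding.

Particles of peptide and mRNA, used to deliver the RNA into cells, can be gentler after weeks in the refrigerator than when fresh. Free peptide probably causes the damage, and may gradually join the particles or stick to the tube.

The mechanisms differ, but in each case components left together keep changing, and the later measurement describes the changed material.

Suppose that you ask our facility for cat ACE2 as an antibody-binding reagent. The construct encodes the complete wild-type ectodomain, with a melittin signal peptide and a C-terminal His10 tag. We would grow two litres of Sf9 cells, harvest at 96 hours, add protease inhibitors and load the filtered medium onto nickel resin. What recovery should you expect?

It could be much less than the cells secrete. The culture is your waiting period, and the tag, like the bait, must survive it. ACE2 is a zinc carboxypeptidase, and the human ectodomain loses much of its C-terminal tag in Sf9 culture, probably by its own action. We would suspect the cat enzyme too, and a thin eluate could wrongly condemn a well-expressed gene. A lysate can be protected as it is made, but here inhibitors added at harvest arrive days late.

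Request a pilot blotted with anti-ACE2 and anti-His, after confirming that the former recognises cat protein. Strong ACE2 with weak His indicates tag loss, while two weak signals suggest poor expression. As you need no activity, include the cat equivalent of human T371W, which obstructs the substrate pocket. The human mutant gives about 10 mg/L, compared with no more than 1 mg/L when EDTA protects the tag. Let the pilot establish your own yield before we scale up.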